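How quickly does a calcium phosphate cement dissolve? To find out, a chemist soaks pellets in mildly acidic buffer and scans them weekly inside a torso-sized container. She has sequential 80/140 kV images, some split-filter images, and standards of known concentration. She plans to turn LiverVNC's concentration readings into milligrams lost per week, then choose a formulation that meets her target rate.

Most people would first type in a calcium ratio and accept the defaults. Following the signal shows why that fails.

Calcium at concentration c adds kc to high-energy HU and R_true × kc to low-energy HU. After background is accounted for, the difference is:

D = kc(R_true − 1)

The software inverts this using its own ratio, giving c_calculated = D/[k(R_effective − 1)]. Therefore, approximately:

c_calculated/c = (R_true − 1)/(R_effective − 1)

The default size correction appears to move R_effective as iodine would require, which is too far for calcium. Sequential ratios can increase with size, inflating the denominator. At torso size, calcium then survives subtraction, and concentrations, and hence milligrams lost weekly, read around a fifth low. Split-filter ratios can instead decrease, taking the denominator near or through zero and saturating the output with either sign.

Accuracy requires equal ratios. The algebra cannot supply a particular scanner's trend, so she must measure her standards' low-versus-high-energy slope at two sizes per mode. She then disables the iodine correction, enters the container-sized slope, and recalibrates before fitting rates.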